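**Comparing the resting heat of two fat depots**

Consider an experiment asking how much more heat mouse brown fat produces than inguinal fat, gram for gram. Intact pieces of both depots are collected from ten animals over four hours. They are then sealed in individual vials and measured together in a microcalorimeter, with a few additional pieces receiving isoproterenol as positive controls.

A hasty estimate from tissue stored on ice could understate brown fat's resting heat by about half, despite preservation buffer and rewarming. The positive controls would still respond strongly, because stimulated output survives chilling.

Instead, immerse each piece immediately in 37 °C high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin. Keep it warm and load within six hours. Both depots retain approximately fresh output, though the evidence is limited. Verify this within each depot by dividing held by freshly harvested basal heat per gram and examining the ratio's confidence interval.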